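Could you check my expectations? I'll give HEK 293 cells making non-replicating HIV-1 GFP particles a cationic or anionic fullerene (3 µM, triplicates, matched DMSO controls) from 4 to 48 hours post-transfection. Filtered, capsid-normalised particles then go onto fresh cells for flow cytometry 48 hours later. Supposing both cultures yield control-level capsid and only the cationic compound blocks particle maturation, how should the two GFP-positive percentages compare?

Your flow readout counts cells in which a particle has entered, reverse-transcribed its genome and expressed GFP. Immature particles still contain Gag and can be released in normal amounts, but they lack a functional core and fail before that point. Equal capsid input can therefore give very different percentages.

Could toxicity imitate this? Producer cells damaged enough to explain a large drop should also release less capsid, yet both treated cultures match the control. Fullerene could pass through the filter with the particles, but the targets would see at most 3 µM, and less after dilution, a dose the producers tolerated for 44 hours without losing output. Toxicity is thus an unlikely explanation, and a live-cell gate will show whether the targets are healthy.

Could something else supply green signal and hide the block? Carried-over GFP protein or plasmid can give a few positive cells, but these are usually dim or rare at 48 hours, and fullerenes fluoresce too weakly to be convincing mimics. A reverse transcriptase inhibitor well would define that floor. If the maturation block had no effect on infectivity, both samples would sit near the DMSO value, well above it.

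You should expect a much lower GFP-positive percentage from the cationic fullerene particles, approaching background if the block is nearly complete, while the anionic fullerene particles should resemble the DMSO control. Choose an input giving roughly 10–30% positive cells in the control so that saturation does not compress the difference.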